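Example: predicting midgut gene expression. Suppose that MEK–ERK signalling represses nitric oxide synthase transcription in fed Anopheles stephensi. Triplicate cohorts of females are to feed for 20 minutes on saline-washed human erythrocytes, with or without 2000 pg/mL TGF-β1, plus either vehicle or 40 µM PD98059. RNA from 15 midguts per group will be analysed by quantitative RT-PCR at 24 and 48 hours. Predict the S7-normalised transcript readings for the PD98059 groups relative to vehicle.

PD98059 prevents MEK activation, so it should lower ERK activity and relieve the stated repression of nitric oxide synthase. A meal of roughly 2 µL delivers about 80 pmol of inhibitor and, where included, 4 pg of TGF-β1. The cytokine concentration is about 80 pM, a plausible signalling dose, while 40 µM PD98059 is roughly five to twenty times the concentration that half-inhibits mammalian MEK1 activation.

One concern is whether enough inhibitor remains for long enough. Some will partition into erythrocytes or be excreted, but the meal lies directly against a single epithelial layer of much smaller volume. A permeable compound should enter within minutes, as feeding-induced signalling begins, and free drug would have to fall roughly tenfold or more to lose most of its effect. Useful early inhibition is therefore likely. Digestion takes roughly two days, so much of the meal remains at 24 hours, whereas by 48 hours both drug and stimulus may be waning.

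Another concern is inhibition of JNK or p38 signalling. To reverse the prediction, this would have to remove an activating input large enough to outweigh the release from ERK repression. PD98059 generally spares those pathways at tens of micromolar, the kinase cascades are well conserved, and free tissue concentrations are probably below that in the meal. Such an effect is unlikely to dominate.

The S7-normalised nitric oxide synthase readings should be higher with PD98059 than with the matching vehicle, both with and without TGF-β1, since the repression is assumed to operate in fed mosquitoes generally. The difference may be greater with TGF-β1 to the extent that it adds ERK activation. It should be clearest at 24 hours and may have narrowed or disappeared by 48 hours, although the information given does not fix a fold change.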